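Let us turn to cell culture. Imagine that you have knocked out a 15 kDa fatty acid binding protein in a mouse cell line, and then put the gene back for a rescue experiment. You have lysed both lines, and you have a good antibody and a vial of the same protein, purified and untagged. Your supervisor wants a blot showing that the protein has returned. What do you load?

You load four lanes, first time round: pure protein, knockout lysate spiked with that protein, rescued lysate and plain knockout. Spike before adding sample buffer, keeping lysate loads equal and band strengths similar.

Why bother? Lysate can hold a small protein back, so the right molecule may sit above its purified twin, and you would wrongly doubt your rescue. Your band should match the spiked lane and be missing from the knockout. Our evidence is narrow, coming from bacterial CfaB, so let those first two lanes tell you whether mouse lysate shifts anything.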